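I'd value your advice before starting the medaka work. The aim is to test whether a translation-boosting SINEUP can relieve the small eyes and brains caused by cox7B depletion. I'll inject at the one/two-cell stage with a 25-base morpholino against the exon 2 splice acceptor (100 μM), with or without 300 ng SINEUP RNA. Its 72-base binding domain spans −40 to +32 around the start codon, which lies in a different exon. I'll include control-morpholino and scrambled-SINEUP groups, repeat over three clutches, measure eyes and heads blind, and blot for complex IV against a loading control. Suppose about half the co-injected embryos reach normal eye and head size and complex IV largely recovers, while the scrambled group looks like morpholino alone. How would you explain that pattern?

A splice morpholino usually leaves some correctly spliced message, and that remainder gives the SINEUP something to work on. Its binding domain recognises the region around the start codon, and its SINE element promotes translation, so each surviving message should yield more Cox7B.

Could it simply be getting in the morpholino's way? Both are antisense to the cox7B transcript, so they shouldn't pair with each other, and they are aimed at different sites, one at the start codon and the other at another exon's splice acceptor. The scrambled group also argues against extra RNA diluting or mopping up the morpholino. As for increased transcription, SINEUPs act on existing messages, and nothing here suggests that this one would activate the gene. Neither alternative looks likely, although RT-qPCR showing that correctly spliced message stays low would document the mechanism directly.

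The rest fits well. Cox7B is needed to assemble complex IV, so restoring it should bring back the complex and allow the eyes and brain to grow. Rescue in about half the embryos is reasonable, since injections vary in both the dose delivered and the amount of intact message left.

I'd explain your pattern as a sequence-specific rescue, in which the SINEUP boosts translation of the residual, correctly spliced cox7B mRNA enough to restore complex IV largely, and normal eye and head size in about half the embryos.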